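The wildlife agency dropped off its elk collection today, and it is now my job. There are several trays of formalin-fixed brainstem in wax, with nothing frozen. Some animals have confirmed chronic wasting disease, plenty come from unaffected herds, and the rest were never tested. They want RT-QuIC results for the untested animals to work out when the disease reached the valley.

Each block gets two new blades, one to deface and one to sample. I'll recut suspect reactors likewise, because carry-over can survive repeats that random signals don't.

Heavy loading is tempting, and dewaxed brain should amplify at 10⁻² to 10⁻³, but in some labs negatives also fire there. Once carry-over is excluded, I'll call everything at whichever single dilution best separates known positives from dozens of matched negatives. I'll start at 10⁻⁴ tissue (10% homogenate, 1:1,000). Elk need their own titration, though, and early infections may require more material.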